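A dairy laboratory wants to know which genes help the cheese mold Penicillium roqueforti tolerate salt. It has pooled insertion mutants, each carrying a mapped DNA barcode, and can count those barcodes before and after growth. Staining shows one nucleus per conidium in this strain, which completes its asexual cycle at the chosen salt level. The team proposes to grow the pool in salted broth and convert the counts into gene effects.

Reading every barcode lost from broth as salt sensitivity would confuse luck with fitness. Suppose a mutant starts at frequency p and ends at q = p × g × e / Z, where g is its heritable growth, e is chance, and Z normalizes the pool. Then:

log2(q/p) = log2(g) + log2(e) − log2(Z).

Yeast cells separate and remix. Hyphae stay connected and fuse, so a germling's accidental lead may persist and let e dominate. Conidia return nuclei to separate, mixable particles. Therefore, sow fresh conidia on agar and sequence their well-mixed offspring, anticipating replicate correlations nearer 0.6 than liquid's 0.1.

This multiplies q by a sporulation factor, s. Matched plates without added salt share any general defect in s, so it cancels in log2(q on salt / q on control).

Average that ratio, and separately log2(q/p), over each gene's barcodes. Require both means to be below −1.5, with mean/standard error below −3.

The mechanism is hypothetical, and the expectations come from another fungus. Test replicate agreement and known salt-sensitive mutants before screening fully.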